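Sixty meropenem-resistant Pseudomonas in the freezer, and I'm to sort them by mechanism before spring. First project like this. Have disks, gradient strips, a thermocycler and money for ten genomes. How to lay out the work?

Phenotype all sixty, run PCR next and save the genomes for last.

Check purity and identity, then test meropenem, imipenem, ceftazidime, cefepime, aztreonam, ciprofloxacin and ceftolozane-tazobactam disks in batches of fifteen, with ATCC 27853. Keep strips for borderline results. Run PCR on boiled lysates for VIM, IMP, NDM, KPC and GES, borrowing positive controls early.

Among PCR negatives, imipenem resistance with susceptible cephalosporins suggests OprD loss. Meropenem, aztreonam and ciprofloxacin resistance with imipenem spared suggests efflux. Ceftazidime resistance with ceftolozane-tazobactam susceptibility suggests added AmpC overproduction. Call these groups probable, and expect overlap.

Spend about six genomes on unexplained ceftolozane-tazobactam resistance or GES positives, since only some variants are carbapenemases, and four on typical group members. Choose different patients to avoid sequencing one strain repeatedly.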